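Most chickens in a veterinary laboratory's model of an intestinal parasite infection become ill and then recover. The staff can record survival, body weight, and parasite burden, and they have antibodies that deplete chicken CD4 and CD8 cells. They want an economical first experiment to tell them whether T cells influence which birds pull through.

Let control survival be S0. Removing CD4 cells changes it by a, and removing CD8 cells changes it by b. Removing both gives S0 + a + b + I, where I is the interaction.

Comparing only double depletion with control therefore measures a + b + I. If each subset causes harm without its partner, a and b are negative while I is positive. The total can approach zero, with doubly depleted birds outliving both singly depleted groups.

Three unknowns require three comparisons, so start with control, anti-CD4, anti-CD8, and combined groups, powered for a and b. Then I = S(both) − S(anti-CD4) − S(anti-CD8) + S0, with approximate standard error √[ΣS(1−S)/n], where n is each group's size. Apply log-rank tests against control at 0.05/3, and corrected tests between combined and single depletions.

Survival also omits lingering disease. Sustain depletion, weigh daily, and measure survivors' late parasite burden before ruling T cells out.

Evidence for this cancellation is narrow, and mouse models disagree, so check all three outcomes across the four groups of birds.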